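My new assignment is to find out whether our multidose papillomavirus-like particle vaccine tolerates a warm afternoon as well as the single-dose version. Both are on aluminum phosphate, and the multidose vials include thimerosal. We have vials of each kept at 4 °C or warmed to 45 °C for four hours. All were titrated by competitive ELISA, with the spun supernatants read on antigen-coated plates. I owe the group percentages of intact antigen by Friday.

Normally I would fit everything to the single-dose standard's shape, but that could hide multidose losses. Thimerosal follows the supernatant onto the plate, where it can depress the maximum signal and alter the slope, and less signal looks like more antigen. The bias is unquantified, so I will compare the two cold curves first.

Each warmed series then gets its own formulation's cold control. I will fit that control with a four-parameter logistic, lock its plateaus and slope, and refit only the warmed midpoint. Percent intact equals 100 × control EC50/warmed EC50.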